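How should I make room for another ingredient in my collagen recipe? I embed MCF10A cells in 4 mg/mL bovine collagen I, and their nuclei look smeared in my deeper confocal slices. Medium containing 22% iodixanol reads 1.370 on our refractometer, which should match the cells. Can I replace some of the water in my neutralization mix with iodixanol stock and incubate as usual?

**Best answer:** Expect that mixture to stay liquid. Iodixanol reversibly inhibits collagen fibril assembly, and even 3% can prevent setting at 37°C.

Make your usual gel without it and incubate for 30–60 minutes, until firm. Only then add isotonic medium containing 22% w/v iodixanol. Exchange that medium two or three times, let it equilibrate, and leave it on for imaging.

The effect on finished fibrils is unmeasured, so confirm that a spare soaked gel still holds when tilted after a full session, and check that your cells remain healthy.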